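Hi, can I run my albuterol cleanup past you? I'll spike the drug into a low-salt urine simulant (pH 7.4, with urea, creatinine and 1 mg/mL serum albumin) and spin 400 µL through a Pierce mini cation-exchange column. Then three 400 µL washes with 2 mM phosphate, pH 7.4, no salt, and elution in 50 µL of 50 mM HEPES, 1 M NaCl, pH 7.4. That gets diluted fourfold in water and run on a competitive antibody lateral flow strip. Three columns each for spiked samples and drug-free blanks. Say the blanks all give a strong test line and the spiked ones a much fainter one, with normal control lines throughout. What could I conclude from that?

I'll follow the albuterol from the load onward. Its amine has a pKa above 9, so at pH 7.4 it is mostly cationic and should bind the exchanger in low salt. Urea and creatinine are essentially neutral, and albumin binds albuterol only weakly. Some drug may escape during loading or washing, or stay behind in such a small elution, but those losses would weaken the difference from the blanks rather than create it.

Could albumin travel with it? I load 400 µg, but with an isoelectric point near 5 it is negatively charged and should mostly flow through, with three washes clearing the remaining liquid. To explain the faint line, it would have to survive in quantity and interfere only in spiked samples. The blanks contain the same albumin and give strong lines, so I can dismiss that.

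Next I wonder about the salt that releases the drug. Fourfold dilution leaves roughly 250 mM NaCl, which antibodies generally tolerate, and again the blanks share it. At the strip, free albuterol occupies the labelled antibody and reduces its capture at the test line, so fainter means more drug.

I'd conclude that albuterol was retained through the washes and eluted in a detectable amount, and that the processed simulant doesn't itself give a false positive. The cleanup works with this strip at that spike level. I couldn't yet state a recovery or claim enrichment, since 400 µL becomes 200 µL, at most a twofold gain, and saltier real urine would need its own test.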